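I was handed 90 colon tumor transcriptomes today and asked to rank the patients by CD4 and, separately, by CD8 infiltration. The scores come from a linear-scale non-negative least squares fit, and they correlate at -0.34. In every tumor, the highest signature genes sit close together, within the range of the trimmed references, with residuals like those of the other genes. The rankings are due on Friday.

A correlation of -0.3 or lower makes me ask whether a few genes, hugely overexpressed in tumors, have captured the squared error and pushed signal between the two similar profiles. That would call for repeatedly removing the union of each tumor's top signature gene and refitting.

Here, though, nothing towers over the rest in either expression or residual. That cause is absent, and pruning would only cost me markers. I'll rank patients within each subset using the existing scores. As usual, I'd want staining before calling the inverse trend biological.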